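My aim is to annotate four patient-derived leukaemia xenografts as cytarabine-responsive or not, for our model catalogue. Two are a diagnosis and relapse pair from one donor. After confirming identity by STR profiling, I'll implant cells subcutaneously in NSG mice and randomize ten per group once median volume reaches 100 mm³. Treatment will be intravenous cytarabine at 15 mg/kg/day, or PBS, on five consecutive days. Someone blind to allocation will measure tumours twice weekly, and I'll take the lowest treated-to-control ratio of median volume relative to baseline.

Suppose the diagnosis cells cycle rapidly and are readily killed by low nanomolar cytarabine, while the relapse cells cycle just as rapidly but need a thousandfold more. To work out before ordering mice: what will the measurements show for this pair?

Let's follow what touches these cells. STR profiling uses a separate aliquot, PBS neither harms the tumour nor inactivates freshly dissolved cytarabine, and both groups share the restraint and injections. The subcutaneous site lacks marrow protection, but a 100 mm³ graft should be adequately perfused.

The mouse also deaminates and excretes our drug, so could exposure be too brief? We can roughly estimate a peak of tens of micromolar, with a half-life of tens of minutes. That leaves several hours above a low nanomolar threshold, and retained ara-CTP extends the effect. Five daily pulses should catch many of the rapidly cycling diagnosis cells in S phase. Even tenfold poorer delivery would shorten each window by only about an hour.

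Could that peak also kill the relapse cells? They need micromolar drug, which we supply for only around an hour daily, probably too briefly to do much.

Provided both engraft, we should see the pair separate. Diagnosis tumours should stall or shrink, with a clearly reduced treated-to-control ratio, probably lowest within a week or so after dosing, followed by regrowth. Relapse tumours should track their PBS controls, with a minimum ratio near or modestly below one. We would annotate diagnosis as responsive and relapse as non-responsive to this regimen.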